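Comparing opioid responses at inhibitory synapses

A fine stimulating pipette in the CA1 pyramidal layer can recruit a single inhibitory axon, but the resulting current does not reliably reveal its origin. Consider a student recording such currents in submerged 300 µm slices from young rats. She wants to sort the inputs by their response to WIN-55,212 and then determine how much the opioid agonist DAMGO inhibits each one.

Keep the WIN exposure short. Driving suppression to a plateau makes washout poor and compromises the DAMGO measurement, whereas a partial response can both identify the input and reverse unaided. With perfusion at 10-12 ml/min and 32 °C, apply 1 µM for 2 minutes. Sensitive inputs decline by roughly two-fifths on average. Allow about 5 minutes of antagonist-free washing, and introduce DAMGO only after the mean amplitude has stably regained its baseline range. The supporting evidence is narrow, so verify recovery in pilot recordings whenever conditions differ.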